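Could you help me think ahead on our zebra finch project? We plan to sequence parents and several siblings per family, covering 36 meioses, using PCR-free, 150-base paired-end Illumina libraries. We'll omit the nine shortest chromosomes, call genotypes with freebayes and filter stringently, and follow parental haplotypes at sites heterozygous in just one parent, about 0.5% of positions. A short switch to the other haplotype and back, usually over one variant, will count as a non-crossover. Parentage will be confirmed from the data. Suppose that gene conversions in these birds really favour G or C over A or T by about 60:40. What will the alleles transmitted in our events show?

I picture an allele caught in a meiotic heteroduplex, mismatched against the other haplotype. Repair settles its fate, favouring G or C, and from then on it is ordinary DNA, copied into every cell of the chick. Nothing during sampling or storage reverses that choice, and PCR-free preparation spares it most amplification bias.

My main worry is that an unconverted allele could be misread and look identical. I estimate a few million informative sites per meiosis, so roughly a hundred million opportunities overall. At a few conversions per million sites, that gives a few hundred real events, and errors must stay well below one per million. Raw calls would fail that test, but stringent ones can pass it. At around 30-fold coverage, a true heterozygote almost never hides one allele by chance, and a homozygote rarely gains many reads of one particular wrong base. Mismapped repeats and duplications are more dangerous, but tend to betray themselves through odd depth, skewed allele balance or recurrence among siblings.

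If the surviving errors had no direction, 20% contamination would only move 60% to 58%, and it would take half the calls being false to reach 55%. I would check that the estimate holds as filters tighten, treating reference and alternative alleles alike.

I therefore expect an excess of G or C, close to 60% or slightly below, among events at sites where A or T faces G or C. A/T and G/C heterozygotes are uninformative. With roughly 300 usable events, the uncertainty would be about six percentage points either way, probably enough to distinguish the bias from 50:50.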